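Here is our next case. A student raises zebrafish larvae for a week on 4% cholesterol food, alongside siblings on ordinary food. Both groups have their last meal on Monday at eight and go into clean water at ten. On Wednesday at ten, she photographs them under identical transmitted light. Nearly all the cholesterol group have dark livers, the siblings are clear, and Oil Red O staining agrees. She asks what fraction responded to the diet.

Most of you would count the dark livers and divide by the number examined, and here you would be right. That count runs low when larvae have just eaten or have fasted for only a day, because some affected livers take about two days without food to darken. But look at her calendar. Monday to Wednesday already gives her 48 hours, and the clear siblings argue against starvation alone as the explanation. She can calculate the fraction from the photographs she has and report it as steatosis associated with a 48-hour fast.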